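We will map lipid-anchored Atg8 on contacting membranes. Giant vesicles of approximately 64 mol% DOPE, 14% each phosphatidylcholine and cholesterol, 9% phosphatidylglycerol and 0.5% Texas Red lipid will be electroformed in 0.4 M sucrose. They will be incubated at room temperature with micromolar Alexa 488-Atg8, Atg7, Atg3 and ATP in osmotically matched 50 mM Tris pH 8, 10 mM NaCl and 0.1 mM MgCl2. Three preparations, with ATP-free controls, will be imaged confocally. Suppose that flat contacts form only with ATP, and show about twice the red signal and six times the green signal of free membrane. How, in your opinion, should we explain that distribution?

The telling detail is the doubled red signal. A contact contains two bilayers that the microscope cannot resolve, so any evenly distributed membrane component should appear twice as bright there. The lipid dye does exactly that, which fits two apposed membranes and argues against a single hemifused diaphragm or a stack of extra lipid. Dividing the sixfold green signal by two gives roughly threefold enrichment of Atg8 per bilayer.

Could these DOPE-rich vesicles simply be sticking together on their own? They carry a net negative charge, the salt is low, and 0.1 mM magnesium is too little to bridge them. The ATP-free vesicles also have the same lipids and form no flat contacts, which ties adhesion to the conjugation reaction. Energy transfer to Texas Red would, if anything, dim the green signal at contacts, so it cannot explain the excess.

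The best explanation is that Atg8-PE diffuses into the contact and is retained by binding Atg8 on the opposing membrane. It thereby tethers the vesicles and concentrates about threefold where they meet.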